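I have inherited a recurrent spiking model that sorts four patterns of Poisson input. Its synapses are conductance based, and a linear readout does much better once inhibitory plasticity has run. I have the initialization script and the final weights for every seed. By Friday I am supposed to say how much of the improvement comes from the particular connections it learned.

My first thought is to shuffle the weights. But plasticity fits inhibition to each cell's drive, so shuffling could leave heavily driven cells unchecked, and I would mistake that damage for evidence. Stronger inhibition alone might recover nearly the whole gain.

I therefore need a never-trained network with the same final balance. For each synapse type, I will multiply mean peak conductance, weights included, by decay time and by the absolute distance from rest to reversal potential. Inhibitory over excitatory gives g. Then I will draw fresh weights from the initial distribution, multiply the inhibitory ones by g_trained/g_initial, and run the same inputs with plasticity off. If rates, irregularity, correlations or leading principal components differ from the trained network's, I will adjust g using those statistics.

Each frozen network gets its own readout. From held-out accuracies, (trained − matched)/(trained − initial) gives the share that balance leaves unexplained, which I will report with an interval across seeds. Evidence for near-complete recovery is narrow, so I should also try patterns that are harder to separate.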